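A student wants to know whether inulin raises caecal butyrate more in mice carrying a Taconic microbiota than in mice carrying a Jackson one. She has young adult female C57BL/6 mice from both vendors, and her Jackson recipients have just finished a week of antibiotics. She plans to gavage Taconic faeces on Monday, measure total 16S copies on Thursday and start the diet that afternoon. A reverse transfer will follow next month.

House each recipient with one untreated Taconic female instead.

**1. Why does this matter for butyrate?**
Co-housing gives a donor-like community in about a day. Faecal or caecal gavage takes about a week, so Thursday's inulin would feed an incomplete community.

**2. Would normal 16S totals justify starting the diet?**
No. Load rebounds even without a transfer. Sequence stool to confirm that donor variants have replaced native ones.

**3. Will the reverse transfer work?**
Only a pilot will tell. Gavage can fail in one direction despite antibiotics, and co-housing may not rescue it.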